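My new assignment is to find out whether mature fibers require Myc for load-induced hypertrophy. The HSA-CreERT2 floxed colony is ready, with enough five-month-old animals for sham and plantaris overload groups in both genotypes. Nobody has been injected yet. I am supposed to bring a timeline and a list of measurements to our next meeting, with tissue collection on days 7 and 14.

My first instinct is to keep injecting so that every incoming nucleus loses Myc. But those nuclei come from progenitors that switch on ACTA1 during differentiation. I might be deleting Myc before they ever join a fiber, and a fusion problem would look just like fibers unable to grow.

The timeline therefore needs five daily doses finishing on day −14, followed by no tamoxifen at all. Unoperated muscles will give me the baseline deletion efficiency, e.

That means accepting some returning Myc and quantifying it by in situ hybridization. I can also estimate unrecombined myonuclei as 1 − e × N0/N1, where N0/N1 is the ratio of sham to overloaded nuclei per fiber. Supposing e were 0.9 and nuclei rose by half, 40% would be intact. With that much restoration, I couldn't call Myc dispensable.

I'll list fiber area for growth and day 7 embryonic myosin for new fibers. Since published experience with this driver is inconsistent, I'll also genotype sorted myogenic cells, including differentiating ones, that day. Tamoxifen-dependent excision would mean my clearance period needs lengthening.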